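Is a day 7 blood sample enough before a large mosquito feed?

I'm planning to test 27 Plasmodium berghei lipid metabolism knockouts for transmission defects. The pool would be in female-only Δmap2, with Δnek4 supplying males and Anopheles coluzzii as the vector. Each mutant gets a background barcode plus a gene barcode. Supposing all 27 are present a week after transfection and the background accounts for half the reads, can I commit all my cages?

No, because Δmap2 looks fine at that point. With your male line and mosquito, its barcode holds in blood, then falls short of 50% and jumps around in oocysts and gland sporozoites.

Switch the female donor to Δhap2. That screen picks up known transmission defects, and its barcode seems to be spared. It won't catch genes that the male's copy rescues after fertilization, so a flat result doesn't make a gene dispensable.

Then spend a few cages on a replicated pilot. Keep your day 7 blood sample, and add midguts 12 days after the feed and glands at 21 days. Work out background reads divided by all barcode reads for each. Count oocysts in several guts as well, since the fraction can't show both barcodes disappearing together.

With few oocysts, improve the infection and redo the PCR, changing clone or donor if that doesn't help. With many oocysts but a low or jumpy fraction, try another donor and retest. With many oocysts and roughly 50% throughout, commit the cages.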